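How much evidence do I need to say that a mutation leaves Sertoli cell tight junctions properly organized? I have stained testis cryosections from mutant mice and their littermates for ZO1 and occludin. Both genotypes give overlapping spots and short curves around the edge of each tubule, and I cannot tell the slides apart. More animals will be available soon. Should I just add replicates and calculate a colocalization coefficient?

More sections will not settle it. The junctions form a net running parallel to the tubule wall, and slicing across a net gives spots and curves whether or not it is torn. The two proteins can also stay together in the fragments, so even a severe defect can give strong colocalization. You need to look down on the surface of whole-mount tubules.

Process mutants and littermates together:

1. Strip the tunica albuginea from one fresh testis and separate the tubules in PBS.
2. Clear interstitial cells with 1 mg/ml collagenase for 5 minutes at room temperature. Wash.
3. Fix in 1% paraformaldehyde in PBS with 2 mM CaCl₂ for 5 hours at 4°C. Wash.
4. Permeabilize in PBS with 0.25% Triton X-100 and 0.05% Tween 20 for 25 minutes. Wash.
5. Block in PBS with 5% BSA, 10% fetal bovine serum and 0.1% Tween 20 for 1–2 hours.
6. Incubate overnight at 4°C with antibodies against ZO1 and the Sertoli nuclear marker WT1. Wash, add secondaries for 1–2 hours, wash and mount. Test occludin on control tubules before relying on it here.
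7. Take confocal stacks through the near junctional layer and make maximum-intensity projections. Leave out the far wall, which could fill in gaps.

Now ask whether ZO1 traces connected borders or scattered pieces. If controls look broken, suspect your handling or staining. Cover several regions per mouse, since junctions change with stage. The fraction of fully outlined Sertoli cells per animal is a sensible but unvalidated score. Sensitivity to mild defects is unknown, and germ cell loss may affect the pattern.

Section the second testis for claudin-11, claudin-3 and JAM1, as the last two can move while ZO1 stays basal. Claims about membrane contacts need electron microscopy, and claims about sealing need interstitial sulfo-NHS-LC-biotin injection in separate testes.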